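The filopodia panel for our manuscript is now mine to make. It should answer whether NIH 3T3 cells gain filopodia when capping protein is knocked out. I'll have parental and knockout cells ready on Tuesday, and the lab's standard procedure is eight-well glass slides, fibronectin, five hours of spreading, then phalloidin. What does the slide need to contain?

My first instinct is four wells per line, all coated. But these are 3T3 knockouts, and fibronectin is where their filopodia fail to show. I'd get cells full of stress fibers, with more and larger focal adhesions, and I'd be tempted to write "no induction" about a line that makes filopodia freely on poly-L-lysine or bare glass. More replicates would only repeat the mistake.

Perhaps membrane tension is responsible, or perhaps the fibers and adhesions soak up the actin machinery. My slide won't distinguish those ideas, and the layout is the same under both.

So four wells get fibronectin, 20 µg/mL for an hour, and four get poly-L-lysine. Each set has two parental and two knockout wells. Everything gets the same serum and five hours. I must be slow with the washes and fixative, or I'll rinse the knockouts off the poly-L-lysine. A short live recording in a spare dish will let me check that the spikes grow outward and aren't retraction fibers.

I'll make the panel two by two, compare the lines within each coating, and name the coatings in the legend.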